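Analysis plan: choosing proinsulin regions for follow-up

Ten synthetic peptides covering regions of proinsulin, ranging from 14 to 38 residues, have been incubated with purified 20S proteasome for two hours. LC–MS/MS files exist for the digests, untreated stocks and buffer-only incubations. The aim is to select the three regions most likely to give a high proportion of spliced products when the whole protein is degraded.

Regions will be ranked on internal products. Ranking on the overall spliced share would favor short peptides, despite their fewer possible pairings, because more of their products retain a substrate end. Such products run near 50% spliced, versus around 13% for internal ones, and most of these ends do not exist in proinsulin.

Before ranking, we will remove buffer-only identifications and products sharing junctions with faulty precursors in the stocks. Both filters are needed because digestion can turn deletion impurities into apparent spliced products absent from controls.

Products containing a substrate's first or last residue, in either partner, will be classed as terminal, with uncertain mappings flagged. We will report the terminal fraction w and the terminal and internal spliced fractions T and I, which combine as wT + (1 − w)I. Because the end explanation is inferred, we will plot each against length, resampling whole substrates for uncertainty.

Regions with few internal products will be retested as longer peptides. Finalists will require confirmation with independently synthesized material. The ranking will not predict HLA presentation.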